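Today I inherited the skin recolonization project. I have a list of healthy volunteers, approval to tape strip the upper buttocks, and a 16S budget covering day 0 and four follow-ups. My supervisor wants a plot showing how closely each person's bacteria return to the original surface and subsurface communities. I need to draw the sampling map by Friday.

My subsurface reference has to contain bacteria. At roughly 15 strips their DNA drops below detection, so swabbing the wound could have me measuring recovery against contaminants. I will stop at about 10 for the reference and injure with 15.

One buttock gets individual patches for 0, 5 and 10 strips. The other gets four wounds, one per visit, since swabbing might disturb regrowth.

Other groups' findings are inconsistent, so I will first check each depth by qPCR and move my reference to the deepest that reliably beats blanks.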